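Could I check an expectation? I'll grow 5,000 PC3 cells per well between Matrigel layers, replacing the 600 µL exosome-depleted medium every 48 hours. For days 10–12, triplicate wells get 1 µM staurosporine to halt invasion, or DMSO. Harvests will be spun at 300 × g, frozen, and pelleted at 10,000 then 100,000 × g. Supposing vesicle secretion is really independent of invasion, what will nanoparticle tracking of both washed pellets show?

Let's start with what differential centrifugation and particle tracking assume. The method was worked out on fluids and medium from plentiful, healthy cells, where small particles can reasonably be called secreted vesicles. Tracking only sees objects that scatter light, so we need similar viability in both arms.

Could ordinary death inside twelve-day spheroids spoil that? It may add some debris, but both arms are the same age and we keep changing the medium. It would have to differ between the arms to change our comparison, so culture age alone is a minor concern.

Staurosporine supplies exactly that difference. It inhibits kinases broadly, and 1 µM is a standard dose for inducing apoptosis. PC3 cells are comparatively resistant and matrix may protect them somewhat, but over 48 hours we should expect substantial death. Dying cells shed blebs and small vesicles, so even a modest dying fraction could rival normal secretion. Our 300 × g spin leaves many apoptotic bodies behind, and freezing can break them into fragments that reach both pellets. Washing won't remove those.

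We also assume that cells supply most of the particles. Here we have a small culture, only 600 µL of medium, and Matrigel that both sheds particles and traps larger vesicles. That could shrink the apparent difference, and we need a cell-free Matrigel blank to see by how much.

So even if secretion is independent of invasion, we should not expect matching pellets. Provided counts clear the blank, staurosporine will most likely give more particles in both, with a broader size distribution especially at 10,000 × g. That would reflect cell death. To test independence, we should halt invasion with something nonlethal, perhaps a titrated metalloproteinase inhibitor, confirm viability and low caspase activity, add a 2,000 × g spin before freezing, and normalize to viable cells.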